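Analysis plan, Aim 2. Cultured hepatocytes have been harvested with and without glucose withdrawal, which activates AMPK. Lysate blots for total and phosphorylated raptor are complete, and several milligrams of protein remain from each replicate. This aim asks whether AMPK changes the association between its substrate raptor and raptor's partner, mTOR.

We will immunoprecipitate total AMPK from both conditions, alongside IgG controls, and blot for AMPK, raptor and mTOR. The primary endpoint is mTOR/raptor in these eluates. A decrease with stable raptor/AMPK will be scored as altered composition, whereas proportional loss of both subunits will be scored as reduced binding.

Raptor is unsuitable as primary bait because it retrieves complexes from the entire cell. Any effect restricted to AMPK-bound complexes would be multiplied by their possibly tiny share of the total, so even extensive remodeling could read as no change.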